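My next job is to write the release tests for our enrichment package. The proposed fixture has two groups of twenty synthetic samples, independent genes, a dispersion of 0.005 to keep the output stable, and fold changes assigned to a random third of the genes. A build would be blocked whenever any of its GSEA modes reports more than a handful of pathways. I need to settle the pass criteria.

That rule would block a correct build. Faithfully implemented, GSEA with sample permutation and signal-to-noise scores returns many significant sets from randomly placed changes when simulated dispersion is 0.01 or smaller. Twenty samples per group won't rescue it. Someone could spend days hunting a bug, or alter sound code to make the test pass.

I need to pair each mode with counts on which it ought to stay quiet. The 0.005 fixture suits the unweighted preranked mode: sort genes by signed score, set the exponent to zero, permute genes, and require almost no sets below an FDR of 0.05 over several fixed seeds. For sample permutation, I'll generate a second fixture at 0.3, where these false discoveries are scarce or missing altogether.

Our usage example should follow the same logic, sending very low-dispersion data to the preranked mode and then passing key sets to camera. My independent genes say nothing about the correlated sets users will bring.

I'll gate the release on preranked results at 0.005 and sample-permuted results at 0.3.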